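A biologist accustomed to human stem-cell models of the blood-brain barrier would expect a tight cell layer within two days. Layers grown from mouse embryonic stem cells need about a week, for reasons nobody knows. Tested on the human timetable, perfectly capable cultures appear leaky.

Plant engineers have a similar expectation, since fluorescent markers peak three to five days after genes are introduced into leaves. Yet the bioplastic PHB can be undetectable then, apparently because it accumulates slowly. With a second gene delivery and a harvest on day thirteen, it becomes measurable.

In both cases, a timetable inherited from something quicker turns lateness into apparent inability.

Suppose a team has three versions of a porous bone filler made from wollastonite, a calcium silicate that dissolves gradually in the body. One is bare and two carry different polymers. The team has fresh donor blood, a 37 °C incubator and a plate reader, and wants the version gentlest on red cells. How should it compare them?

The timetable waiting to be inherited here is the standard blood test of one to three hours. Cell rupture, like the seal or the plastic, may develop later, although this time the overlooked outcome is harmful, so haste would flatter the product.

Related calcium magnesium silicates can all seem harmless after an hour and then destroy very different fractions of cells by the next day, probably by steadily changing their surroundings. Wollastonite needs checking for the same behaviour.

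The team should hold scaffold mass and liquid volume constant, and incubate separate triplicates of washed cells for 1 and 24 hours. Each duration needs its own saline control, water-lysed control and cell-free blanks. Both results should be reported, with the later one selecting the filler.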